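A pharmacologist might well expect a lysosomal dye, known as a stress marker, to glow more as tumour spheroids receive more drug. With LysoTracker Deep Red, the total falls. The dye labels the living outer layers, so untreated spheroids, having more viable tissue, would be ranked as the most stressed.

A hearing researcher has similar trouble on asking whether a tone glides up or down. People answer partly by how high it sounds, so steep falls that include high pitches get called rises. Dyes and listeners have no mechanism in common, but both give a readout that answers to a second property, and cases rich in that property are misjudged.

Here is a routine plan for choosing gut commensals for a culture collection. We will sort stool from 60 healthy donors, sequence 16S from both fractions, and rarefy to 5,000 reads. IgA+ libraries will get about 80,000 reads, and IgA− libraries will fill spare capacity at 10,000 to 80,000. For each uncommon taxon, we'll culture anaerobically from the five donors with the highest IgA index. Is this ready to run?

We are ranking donors on a number, so ask what else differs among them. Coating corresponds to stress or glide direction. The ratio of raw reads, running from even to eightfold, corresponds to tissue bulk or pitch height. If denoising removes an uncommon taxon from a shallow IgA− library, that donor could jump up the list. This route is only a plausible one, but we could spend months culturing from donors distinguished mainly by their sequencing.

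So the plan needs an addition, because cutting both fractions to 5,000 reads can leave the index dependent on their original depth difference. Capture log2(IgA+ reads / IgA− reads) for every donor first. Test its effect on the index profiles, and include it with batch as a covariate for each taxon. Compare the adjusted and unadjusted rankings. Where a donor's place depends on imbalance, resequence that pair to comparable depths before you pour any plates.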